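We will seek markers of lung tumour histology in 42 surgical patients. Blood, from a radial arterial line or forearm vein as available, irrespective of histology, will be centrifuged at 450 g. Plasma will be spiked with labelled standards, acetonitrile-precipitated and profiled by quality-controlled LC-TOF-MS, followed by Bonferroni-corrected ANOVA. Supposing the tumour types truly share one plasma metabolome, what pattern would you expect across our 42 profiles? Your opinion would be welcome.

The first thing I would ask is what differs between these samples besides histology, and the obvious candidate is the sampling site. Forearm venous blood has crossed muscle and skin, so it tends to carry more lactate and alanine and less glucose and glutamate than arterial blood. Labelled standards cannot remove this, because the difference is real before you add them. For some metabolites it could reach tens of percent, enough to show on a plot coloured by site. To create a false marker, however, site would have to track histology strongly, and you sample irrespective of histology. Chance imbalance is possible with 42 patients, but it is part of the random variation that ANOVA allows for. The likely cost is some power for those metabolites.

The gentle spin also deserves thought. At 450 g, many platelets remain in the plasma, and acetonitrile will release their contents, including taurine, serotonin and nucleotides. Identical processing does not cancel this, since platelet counts differ between people. It would mimic histology only if platelet carryover differed substantially between tumour types. Nothing here suggests that, and added scatter in a limited set of features is much more likely.

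If the tumour types share one metabolome, I would therefore expect 42 individually variable profiles with the histologies intermingled, and pooled quality controls, if used, clustering tightly. Any visible structure should follow things such as medication, fasting, sampling site or platelet content. The histology p-values should be roughly uniform, with about 5% below 0.05 before correction, although correlated features will make that fraction fluctuate. Most likely nothing will survive Bonferroni correction, which holds the chance of any false hit to about 5% or less. Your design should give that null result, and recording the site for use as a covariate would recover some precision.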